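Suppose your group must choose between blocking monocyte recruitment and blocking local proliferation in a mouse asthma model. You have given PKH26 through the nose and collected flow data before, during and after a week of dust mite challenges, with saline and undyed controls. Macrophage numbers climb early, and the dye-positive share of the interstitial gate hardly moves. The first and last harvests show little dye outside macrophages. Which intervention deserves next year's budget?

You are tempted to choose proliferation. But that choice depends on what those labeled cells are. During challenges, dendritic cells can briefly acquire dye. Let them into the interstitial gate and they can prop up its labeled fraction, hiding the arrival of unlabeled recruits. Clean first and last harvests cannot exclude that, and neither can negative monocytes or granulocytes.

So open the files from allergen-exposed mice early and late in the challenge week. Identify dendritic cells by low CD68, or with CD64 and MerTK, before displaying PKH26. Count the positives, divide by all dendritic cells, and compare both figures with labeled saline mice, setting thresholds on challenged, undyed lungs. Evidence on the size of this effect is slim, so measure yours.

Now exclude those cells strictly and compare each macrophage compartment with its own baseline. Interstitial labeling at baseline is no sign of failure. If numbers still rise at a stable fraction, and Ki67 agrees, pursue proliferation. If the fraction now falls, recruitment is back in contention, though division also dilutes dye.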